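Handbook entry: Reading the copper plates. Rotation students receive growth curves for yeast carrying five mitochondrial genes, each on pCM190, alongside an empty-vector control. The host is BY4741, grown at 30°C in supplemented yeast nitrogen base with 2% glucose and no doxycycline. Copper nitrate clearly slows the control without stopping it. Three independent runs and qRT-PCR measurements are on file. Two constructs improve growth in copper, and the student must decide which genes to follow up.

Extra copies of a real target can give no benefit in a Hap1-proficient host, and antioxidant mutants can erase or reverse the benefit. BY4741 already has defective Hap1 and retains its antioxidant enzymes, so analyze these plates as usual.

1. Convert each doubling time to a growth rate, ln(2)/doubling time, so that larger values mean better growth.
2. Subtract the empty-vector rate from the same run, because copper inhibition varies between days. Check that the gain recurs in all three runs.
3. Make the same comparison without copper, to separate protection from a general growth advantage.
4. Divide each gain by its measured fold overexpression, because one promoter does not express all genes equally.
5. Advance the two protective genes if they pass these checks. Measure copper-dependent loss of preloaded iron-55 from any iron-sulfur products, checking immunoprecipitation recovery, because a target's pathway neighbors can also protect.
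6. Record the other three as giving no detectable protection under these conditions. Nothing here calls for repeating the screen in another host.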